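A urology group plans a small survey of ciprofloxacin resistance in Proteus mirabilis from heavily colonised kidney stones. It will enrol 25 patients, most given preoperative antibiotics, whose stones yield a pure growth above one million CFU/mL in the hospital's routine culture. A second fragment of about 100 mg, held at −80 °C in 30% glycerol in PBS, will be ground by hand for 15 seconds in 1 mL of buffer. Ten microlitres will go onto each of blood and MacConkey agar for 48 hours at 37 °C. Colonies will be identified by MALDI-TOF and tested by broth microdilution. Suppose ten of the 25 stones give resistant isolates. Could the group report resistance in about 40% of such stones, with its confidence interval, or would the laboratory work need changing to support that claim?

The main laboratory concern is whether the frozen fragments will yield the organism reliably, since selective losses could bias the proportion. If the homogenate is comparable to the hospital's suspension, ten microlitres at one million CFU/mL carries about 10,000 organisms. The preparations may differ, and brief grinding, freezing and patchy colonisation could each lower the yield. Together, however, they would have to cost a thousandfold to leave only ten colonies per plate. Glycerol at −80 °C preserves Proteus well, and even an assumed tenfold loss from storage and another from poor extraction would leave about 100. Since the endpoint needs an isolate and not an accurate count, sonication or enrichment would add little.

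Preoperative antibiotics could make a lightly colonised stone appear sterile, but these stones qualify by growing heavily despite any treatment. Residual drug is diluted about tenfold in buffer and much further as it diffuses into the agar, so carryover is unlikely to erase that margin. Treatment may have selected for resistance in the patients, but that is a feature of the population being surveyed and not a measurement error.

Swarming on blood agar could obscure colonies, but the growth is expected to be pure and MacConkey agar normally allows discrete ones to be picked. A rare resistant subpopulation could escape testing, although the claim concerns isolate susceptibility in the usual clinical sense, for which MALDI-TOF and broth microdilution are appropriate.

That leaves sampling error. Ten of 25 is 40%, with a 95% Wilson interval of about 23% to 59%. One misclassified stone would move the estimate by four percentage points, against a margin of roughly 18 on either side. Several errors in the same direction would be needed to rival that uncertainty, and nothing in the method suggests them.

The laboratory work can therefore stand unchanged, with high confidence. The group can report ciprofloxacin resistance in 40% (95% confidence interval 23% to 59%) of stones with heavy, pure P. mirabilis growth, from patients who mostly received preoperative antibiotics.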